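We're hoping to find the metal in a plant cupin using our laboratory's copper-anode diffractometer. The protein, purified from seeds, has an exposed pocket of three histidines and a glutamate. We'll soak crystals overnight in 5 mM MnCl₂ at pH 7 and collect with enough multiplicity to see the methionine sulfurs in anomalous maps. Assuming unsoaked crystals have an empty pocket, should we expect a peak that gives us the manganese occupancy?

Many would doubt that a home source is sensitive enough, but data that reveal sulfur should reveal a well-occupied manganese.

The difficulty lies in converting one signal into an amount while assuming that the substance supplied is the only one bound. If it is a modest binder, minor components with greater affinity can probably claim some of the sites, and a single reading can't apportion them.

Your pocket's ligands generally favour zinc, which might come from the seeds, the soaking solution or the plasticware. Zinc can turn up in surface sites on co-crystallization with MnCl₂. For a soaked cupin this is just a suspicion, but your instrument couldn't settle it. At about 8 keV you are above the Mn edge and below the Zn edge, so manganese gives a strong anomalous signal and zinc a weak one. I'd expect a peak either way. You could read a full, zinc-rich pocket as a partly filled manganese site and miss its main occupant.

An empty pocket before soaking doesn't guarantee a single metal afterwards, and even confirming manganese at its own edge wouldn't exclude a zinc majority. Send soaked and unsoaked crystals to a tunable beamline for emission spectra at about 12 keV. Request low-dose datasets from one soaked crystal at 6.50 and 6.60 keV, at 9.60 and 9.70 keV, and around the edges of other metals detected, such as 7.07 and 7.17 keV for iron. Reference the peaks to your methionines, and estimate each metal's share from its own jump. Until then, label the ion as provisionally manganese.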